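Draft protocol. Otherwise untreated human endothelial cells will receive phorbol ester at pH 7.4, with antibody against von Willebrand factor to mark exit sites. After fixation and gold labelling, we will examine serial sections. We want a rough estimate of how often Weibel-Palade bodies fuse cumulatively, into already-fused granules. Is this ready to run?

Comments. A marker bound to cargo during its release could disturb that release, so the baseline might belong to the marker. For this antibody, the large distortion needs a second hindrance. Cytochalasin E, which alone prolongs opening without increasing cumulative fusion, combines with it to make about half of events cumulative, probably because retained cargo stalls membrane retrieval.

These cells have intact actin and neutral medium, and under those conditions the antibody adds little. That is good enough for a rough estimate, so go ahead.

1. Stimulate with antibody present, then fix and gold-label.
2. Follow each fused granule through the sections.
3. Report the fraction clearly touching another granule, expecting something near a tenth.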